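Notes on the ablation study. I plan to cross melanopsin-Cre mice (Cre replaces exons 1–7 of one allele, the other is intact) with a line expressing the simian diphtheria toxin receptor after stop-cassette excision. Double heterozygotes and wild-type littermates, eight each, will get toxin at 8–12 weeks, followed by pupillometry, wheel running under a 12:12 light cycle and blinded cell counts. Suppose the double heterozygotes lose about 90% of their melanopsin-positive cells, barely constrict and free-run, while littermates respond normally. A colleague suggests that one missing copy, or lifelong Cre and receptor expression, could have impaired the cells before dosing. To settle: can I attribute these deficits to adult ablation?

If I am one of these ganglion cells, I grow up with one working melanopsin allele, Cre in my nucleus and a primate receptor on my surface. I may make less pigment, so my own light response could be somewhat weaker. But whenever the lights come on, rods and cones also drive me, and I relay their signal to the clock and pupil centres. Even with no melanopsin at all, that relay supports entrainment and substantial constriction. One missing copy is therefore far too small a defect to make my mouse free-run.

Could Cre or the receptor have harmed me over those weeks? Cre can be toxic at high levels, and wild-type littermates don't test for that. But to explain this result, it would have to kill or silence nearly all of my kind, since a modest surviving fraction can sustain entrainment. That is unlikely with expression from one endogenous allele, and the receptor is essentially harmless without toxin. Most likely, I am still reporting every dawn when the injection comes. Then I internalise toxin, stop making protein and die over days, taking both my own signal and the rod and cone relay with me. My counterparts in the littermates see the same dose and carry on.

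So yes, I can reasonably attribute the deficits to adult ablation, given about 90% cell loss and normal toxin-treated littermates. Recording pupil responses and entrainment in the double heterozygotes before dosing would answer my colleague directly, and I expect both to be essentially normal.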